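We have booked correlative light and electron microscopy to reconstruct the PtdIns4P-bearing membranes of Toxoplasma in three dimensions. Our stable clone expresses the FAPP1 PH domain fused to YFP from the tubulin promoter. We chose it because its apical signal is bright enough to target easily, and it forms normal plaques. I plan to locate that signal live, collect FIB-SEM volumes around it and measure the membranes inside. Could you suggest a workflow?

Check that your target exists in the parental line before using the booking. Strongly expressed FAPP1 can produce an apical cluster of small vesicles loaded with dense granule cargo, probably by sequestering PtdIns4P. It passes for the Golgi and permits normal growth. Electron microscopy would faithfully reconstruct something your probe made.

1. Stain GRA3 in the clone, the probe-free parent and a non-binding probe control. From GRA3 alone, record dispersed, clustered or absent granules in at least 50 vacuoles per line in each of three replicates. This matters most. A mutant losing its fluorescent spot does not answer the question.

2. Rebuild the reporter around weakly binding GOLPH3, without tandem repeats. Add an auxin degron and pick clones while the probe is suppressed. With a degron on a tight binder, expect clusters roughly five hours after washout and recovery a day after restoring auxin.

3. Group parasites by total fluorescence, and choose targets only from brightness ranges with parental-looking GRA3. Very bright GOLPH3 can also cause trouble.

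4. Co-stain for TgSORTLR. Signal that follows GRA3 but misses this trans-Golgi marker suggests an induced cluster. Keep recording FAPP1 live, as fixative disperses it.

5. Log division stage. P4M, another tight binder, moves onto the Golgi as division starts and leaves the cargo cluster behind, so watch for similar behaviour.

6. Quantify GRA3 export with unchanged acquisition settings. With I as mean intensity and A as area, the secreted fraction is [(I_vacuole membrane − I_parasite nucleus) × A_vacuole membrane] / [(I_whole vacuole − I_background) × A_whole vacuole]. A disruptive probe can roughly halve it.

7. Collect volumes from the parent and bright clone too. Induced vesicles are around 150 nm wide, while ordinary granules are around 250 nm. These guides rest on one strain, so measure your own controls.

Present as native only membranes labelled without cargo disturbance, and avoid converting their volumes into relative lipid pools. Identify a probe-dependent cluster as induced, since its relationship to any normal intermediate is unproven.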